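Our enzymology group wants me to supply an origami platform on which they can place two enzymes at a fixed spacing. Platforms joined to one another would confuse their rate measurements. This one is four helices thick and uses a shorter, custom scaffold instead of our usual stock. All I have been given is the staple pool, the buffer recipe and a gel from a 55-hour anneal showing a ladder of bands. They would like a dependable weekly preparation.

With a new scaffold and design, I have no established folding temperature to borrow. Spreading 55 hours over every possibility sounds cautious, but the productive part may be just a few hours. For the remainder, completed platforms sit warm together, a likely source of that ladder.

So the first task is to time the folding. Bound staples make the scaffold heavier and brighter in a light-scattering instrument. I need about 20 µL of ordinary mixture, denaturation at 65–67 °C, and a static intensity trace lasting half an hour at each degree on the way down. I will mark where intensity climbs substantially and how long it takes to flatten.

The weekly recipe follows from that: 67 °C for 15 minutes, each marked degree for 10–30 minutes (about an hour if sluggish), and immediate cooling to 4 °C with no slow tail.

I cannot promise a particular gain, and some structures may need longer. A gel and images of the extracted monomers will decide. Incomplete platforms mean revisiting the window and holds, while a persistent ladder means trimming warm time below the window.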